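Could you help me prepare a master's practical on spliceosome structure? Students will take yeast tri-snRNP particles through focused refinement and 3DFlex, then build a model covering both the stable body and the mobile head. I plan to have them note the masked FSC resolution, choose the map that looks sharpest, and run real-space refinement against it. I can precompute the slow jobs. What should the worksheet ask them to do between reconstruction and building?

A 3DFlex map can have a clean tightly masked FSC and still show spurious high-resolution correlation in its unmasked FSC, presumably through overfitting of noise in the background. That same map can resolve moving subunits much better than focused refinement. Students who go by appearance and the masked number would miss the warning and could refine against untrustworthy detail. Your spliceosome data might not show the effect at all, so write the worksheet to allow either outcome.

1. Have students confirm that both reconstructions use the same particles, and give them both pairs of half-maps.
2. Ask for one plot, extending to Nyquist, with the unmasked and tightly masked FSC of each reconstruction. Give this step the most time and marks, since the later choices depend on it.
3. Ask whether the unmasked 3DFlex curve levels off or climbs at high resolution where the other three do not. If so, they should record the resolution at which this begins.
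4. Have them compare the two densities, paying particular attention to the head, and estimate its local resolution.
5. If both unmasked curves are clean, they should build and refine in the map with the better density.
6. If only 3DFlex shows the extra correlation, they should low-pass filter that map slightly coarser than the head's local resolution, with a good margin from the onset. As a worked example, a 6 Å head and a 4 Å onset would suit a 7 Å filter.
7. On that branch, they fit known or predicted structures into the filtered map for the mobile regions only. They build everything else into the focused map and refine the assembled model against the focused map too.

Present the last two steps as a reasonable working choice whose model may or may not surpass one refined wholly against 3DFlex. Precompute both reconstructions, and require the four-curve plot before anyone starts building.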